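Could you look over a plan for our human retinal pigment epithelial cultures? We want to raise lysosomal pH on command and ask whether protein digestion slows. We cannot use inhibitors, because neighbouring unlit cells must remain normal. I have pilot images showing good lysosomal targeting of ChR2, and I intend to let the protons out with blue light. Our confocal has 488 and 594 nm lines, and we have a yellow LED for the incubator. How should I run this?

A lysosomal pH trace records the balance between V-ATPase pumping protons in and protons escaping, and an opsin can alter both. With the pump active, ChR2 acidifies the lumen despite conducting protons. It alkalinises only when the pump is blocked. Cation efflux may relieve the voltage opposing the pump, although that explanation is unproven. Your plan could therefore push pH the wrong way.

1. Replace ChR2 with mCherry-tagged lysosomal NpHR3.0, a chloride pump that raises pH without inhibitors. Coexpress lysosomal pHluorin.
2. Prepare cells with only the tag and reporter. Add plasma-membrane and nonconducting opsin controls to test dependence on location and ion flow.
3. Record a baseline with dim 488 nm light, then stimulate at 594 nm while continuing to image.
4. Subtract background and divide by the prestimulation value to obtain F/F0. Expect progressive brightening over one to three minutes as pH rises.
5. Use the lowest laser power that gives a clear response while identically illuminated tag-and-reporter cells stay flat.
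6. Confirm the direction before measuring digestion. These expectations come from HEK293T cells and may not transfer to yours. If the direction surprises you, repeat with bafilomycin A1 in a separate dish. A reversal implicates V-ATPase.
7. Measure digestion with DQ-BSA, which should be degraded less with NpHR3.0. For long exposures, start with 80 ms yellow pulses at 5 Hz and about 2 mW/cm² for up to six hours, checking that your cells tolerate it. Do not substitute a single cathepsin assay, since B and L respond oppositely.

Calibrate before quoting pH units, and measure how long the shift lasts, because that is not established. Even with these controls, you will not have separated pH from accompanying changes in voltage and other ions, so word your conclusion accordingly.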